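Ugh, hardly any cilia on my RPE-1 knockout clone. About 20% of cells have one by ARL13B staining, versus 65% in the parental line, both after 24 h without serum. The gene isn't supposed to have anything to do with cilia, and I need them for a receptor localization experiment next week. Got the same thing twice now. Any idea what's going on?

My best bet is a clonal quirk unrelated to your gene. RPE-1 subclones vary in how well they ciliate, and the parental line averages that out. The quickest test is to starve two or three independent knockout clones, or the edited pool, alongside it. If the others ciliate, just switch clones.

Next most likely is that the clone isn't arresting as well, often because it grows more slowly and is sparser when you remove serum. Compare nuclear density on your existing coverslips. Then seed so both lines are nearly confluent, rinse twice, starve for 48 to 72 hours and stain for Ki-67 to see whether they're still cycling. Run a mycoplasma test too.

The cilia could also be present but short of ARL13B, so include acetylated tubulin and a basal body marker such as gamma-tubulin. If that reveals them, be cautious, because altered ciliary trafficking could affect your receptor too.

If every knockout clone fails despite arresting, the gene may really matter, and rescue by re-expression would settle it.

For next week, set up the denser, longer starvation now with spare coverslips. Failing that, use siRNA in parental cells, or image about three times as many fields. You can score localization at 20% ciliation, but treat it as provisional until a second clone agrees.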